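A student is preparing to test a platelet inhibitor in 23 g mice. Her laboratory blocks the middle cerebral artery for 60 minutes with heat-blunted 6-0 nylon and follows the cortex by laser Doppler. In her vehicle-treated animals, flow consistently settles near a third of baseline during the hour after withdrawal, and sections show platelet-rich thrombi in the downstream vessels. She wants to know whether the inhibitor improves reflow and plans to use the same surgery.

**1. What must be true of the controls for this experiment to reveal a benefit?**

They must have a flow deficit that a platelet inhibitor could relieve. Plain nylon often fails to provide one because it acts mainly as a mechanical plug. Once it is removed, four-fifths or more of baseline flow may return unaided, and a useful drug can look inactive. In that situation, the blunted filament can be dipped repeatedly in 1 mg/ml fibrillar collagen and air-dried to leave about 5 µg, with the aim of provoking thrombosis that persists after withdrawal. The evidence for this coating is preliminary, so it needs a local pilot against plain filaments.

**2. Does this student need to change her filaments?**

She does not. Her controls consistently remain near a third of baseline, and their vessels contain platelet-rich thrombi. She already has a reproducible thrombotic deficit, with roughly two-thirds of baseline flow still missing. Adding collagen would introduce another variable and could increase mortality without answering her question any better. She should keep her usual surgery.

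**3. How should she run and interpret the experiment?**

She should calculate group sizes from the variance of her existing controls, randomize mice to inhibitor or vehicle, and keep the surgeon blinded. For each mouse, she expresses flow as 100 × signal / preocclusion baseline and confirms a fall below 20%. She withdraws the filament at 60 minutes and records for a further hour. Failed occlusions and perforations are excluded, but poor reflow alone is never grounds for exclusion, since it is the outcome being measured.

She then compares reflow between groups and checks it against swelling-corrected infarct volume and neurological scores at 48 hours. Higher flow with less injury would support a benefit. If flow does not improve, she cannot blame a lack of room for improvement.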